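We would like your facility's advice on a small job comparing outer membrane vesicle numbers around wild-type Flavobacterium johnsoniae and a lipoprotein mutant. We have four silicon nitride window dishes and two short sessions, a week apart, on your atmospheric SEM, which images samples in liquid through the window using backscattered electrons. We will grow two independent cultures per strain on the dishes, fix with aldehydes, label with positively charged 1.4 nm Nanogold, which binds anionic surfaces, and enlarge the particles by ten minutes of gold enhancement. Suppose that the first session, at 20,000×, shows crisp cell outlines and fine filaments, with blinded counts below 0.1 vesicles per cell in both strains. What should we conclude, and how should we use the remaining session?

Counts near zero in both strains could mean that both make few vesicles, but a method that misses vesicles would give the same result. Blinding cannot separate these explanations, and with the wild type at the floor, no reduction in the mutant could be detected.

Poor focus or general failure of gold enhancement is unlikely, given the crisp outlines and fine filaments. Those features also suggest adequate resolution. However, the backscattered signal comes mainly from gold, so the images show whatever bound the probe. An unlabelled vesicle in water would be almost invisible beside a well-labelled filament.

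Vesicles derive from the outer membrane, so labelled cells might seem to guarantee labelled vesicles. Yet the gold could be binding cell-associated polysaccharides or appendages, and vesicles in this bacterial group are known to differ in composition from their parent membrane. Selective failure to label is therefore a real risk, though unproven. Loss is another, because released vesicles can wash away or remain beyond the shallow zone imaged sharply above the window. Nothing in the first session excludes either, and more fields or longer enhancement would not settle the matter.

It is thus quite clear that the result establishes only that few gold-labelled vesicles were seen near the window. It supports neither low production nor equality between strains.

The four cultures occupy all four dishes, so these should be kept fixed and wet for the remaining session. They should then receive an osmium-based membrane stain, which does not depend on surface charge, and be recounted blind. After its count, one wild-type dish should receive concentrated wild-type vesicles, independently confirmed by negative-stain TEM, and go through the same fixation, washing and staining to test whether known vesicles are retained and visible.

If restaining reveals native vesicles, those counts provide a preliminary strain comparison. If only the added vesicles appear, few were retained around either strain. If even those are missed, the comparison should move to vesicles collected from culture supernatants.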